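In nanodiscs, which are small membrane patches belted by a scaffold protein, the long, saturated lipid DSPC shifts the tension-gated E. coli channel MscL into flattened, partly expanded states. DMPC and DOPC, which normally form thinner membranes, leave it closed, and native lipids leave it mostly closed. Choosing DMPC or DOPC to match the flattened channel would therefore miss these states.

The cause isn't established. DSPC may thin inside discs and stabilize the flattened channel, as simulations suggest. Alternatively, discs may retain too little DSPC, putting the channel under tension.

To capture expanded E. coli MscL, use DSPC. Expansion varies between particles. In the best-resolved state, the membrane-spanning region shortens by about a third. The pore width fits a partly conducting channel, well short of full opening. This recipe is a workable starting point:

1. Dissolve DSPC in 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside, pH 7.5. Prepare a DOPC control in parallel.
2. Mix His-tagged channel, untagged MSP1D1 scaffold and lipid at a 1:1:80 molar ratio. Incubate for 40 minutes at room temperature.
3. Remove detergent with Bio-Beads overnight at 4 °C, then recover loaded discs by nickel affinity.

Before collecting a large dataset, compare averaged side views of both samples from short cryo-electron microscopy sessions. If spin-labeled mutants are ready, you can instead use DEER spectroscopy to compare distances between labels with closed-state predictions. Distances vary widely even in native lipids, so look for a poorer match in DSPC than in a native-lipid control.

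If only DSPC gives flattened particles, collect generously, since even tens of thousands of movies may resolve helices but not side chains. If both samples look closed, try another route, such as removing lipid with cyclodextrin. If the averages are poor or both look flattened, check disc quality first. Repeat the comparison if you warm the assembly or add lipid to improve yield, and return to the starting recipe first if expansion disappears.

The effect isn't established for other proteins or other high-melting lipids, such as DPPC. Cooling a lipid below its melting point is not enough, since DMPC gives closed channels despite detergent removal at 4 °C. With other high-melting lipids, or other tension- or thickness-sensitive proteins, run the same comparison before assuming either a resting or an expanded state.

Shorter lipids remain the right choice for making MscL easier to open in patch-clamped fluid liposomes. For a closed E. coli MscL structure, use DMPC or DOPC discs. For an expanded one, start with DSPC.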